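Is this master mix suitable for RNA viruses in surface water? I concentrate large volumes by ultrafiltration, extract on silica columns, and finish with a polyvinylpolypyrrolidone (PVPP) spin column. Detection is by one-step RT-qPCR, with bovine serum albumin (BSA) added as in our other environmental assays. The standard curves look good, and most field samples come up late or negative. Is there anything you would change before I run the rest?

Best answer: I would also add T4 gene 32 protein (gp32). Humic substances concentrate with the virus and can survive both columns, which your clean standards cannot reveal. BSA alone may recover a cycle or less. Gp32 binds single-stranded nucleic acids, probably helping reverse transcription, and can recover several cycles, meaning tenfold or more in signal.

Use final concentrations of 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA, including in the standards. Don't swap in betaine or GC enhancers, which can make these reactions fail.

The evidence is limited and labs disagree, so test it first. Spike target RNA into your worst extracts and into clean water. Run no additive, BSA, gp32 and both, in triplicate on one plate. Calculate extract Ct minus water Ct, allowing for native virus, and keep the mix with the fewest failures and shortest delay.

Afterward, keep spiking every sample with each target. If a delay exceeds about two cycles, dilute or repurify and retest. Negatives that stay inhibited are inconclusive.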